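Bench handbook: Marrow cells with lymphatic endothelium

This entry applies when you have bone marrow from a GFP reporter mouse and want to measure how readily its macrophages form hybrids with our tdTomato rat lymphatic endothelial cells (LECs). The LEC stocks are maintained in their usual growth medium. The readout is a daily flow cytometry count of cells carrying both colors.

1. Give the marrow three days of CSF-1, then three of CSF-1 plus IL-4, each at 10 ng/mL, because freshly isolated cells fuse poorly.
2. Plate 1:1 with LECs, close enough to touch, in DMEM with 10% FBS. Leave overnight so they attach.
3. Rinse three times with calcium- and magnesium-free DPBS to clear the serum.
4. **Hold for five days in low-glucose DMEM with 10 mg/mL low-endotoxin, fatty-acid-free BSA, without serum or endothelial growth factors.** This step matters most, because continued feeding with serum nearly eliminates hybrids. Leave one co-culture in 10% FBS to show that baseline.
5. Harvest parallel wells daily, since hybrids build up gradually. Among live single cells, report the percentage of tdTomato-positive cells that also carry GFP. Plan on about one in ten by day five.
6. Check survival in starved monocultures, and image for multiple intact nuclei in a uniformly two-colored cytoplasm, because engulfed LECs inflate the count. Combine monocultures at harvest to establish background.

The result describes capacity to fuse under stress, so do not quote it as a rate in tissue.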